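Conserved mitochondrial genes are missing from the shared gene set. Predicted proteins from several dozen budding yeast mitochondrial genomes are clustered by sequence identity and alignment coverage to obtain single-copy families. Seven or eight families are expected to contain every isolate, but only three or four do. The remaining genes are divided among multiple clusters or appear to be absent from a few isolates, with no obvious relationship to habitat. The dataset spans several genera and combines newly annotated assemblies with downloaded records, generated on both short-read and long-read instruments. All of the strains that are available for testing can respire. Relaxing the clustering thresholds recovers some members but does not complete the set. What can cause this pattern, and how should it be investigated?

My best bet is inconsistent annotation. Respiring strains need COX1, COX2, COX3, COB, ATP6, ATP8 and ATP9, so those genes are almost certainly present, but their predicted proteins may differ enough to fail your filters. These are the causes I'd consider, likeliest first.

1. Gene boundaries differ between sources. Missed short exons or fused intron ORFs disrupt COX1 and COB, while alternative start calls change lengths anywhere. Reannotate everything with one MFannot version, using table 4 (`-g 4`) for coordinates, since under table 3 it accepts upstream ATA codons as starts and can add false N-terminal extensions. Then curate starts and splice junctions against trusted proteins.
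2. Translation tables are wrong or mixed. Table 1 truncates proteins at TGA, and tables 3 and 4 differ at CTN and ATA. Translate the curated coding sequences yourself and choose the code by lineage, since table 3 does not suit all budding yeasts. Use table 3 where CTN encodes threonine and table 4 where it encodes leucine.
3. Assemblies contain errors or breaks. Long-read homopolymer errors cause frameshifts, short reads lose AT-rich regions, and genes can straddle a circular sequence's origin. Inspect mapped reads, then polish, reassemble or rotate.
4. The pipeline loses short or divergent proteins. Atp8 and Atp9, at roughly 48 and 76 residues, can fail length or E-value filters, while Var1 is variable and low in complexity. Remove length cutoffs, check masking and assign families with profile HMMs.
5. Some differences are real. VAR1 is absent from some lineages, including many CTG-clade Candida, and complex I genes are absent from Saccharomycetaceae. Such losses should follow the phylogeny.

Before rerunning anything, search each problem genome with TBLASTN using a close relative's protein and the appropriate code, and align the split clusters together. An intact hit with a missing or odd-length protein points to annotation or filtering. Truncation at TGA indicates the code, a frame change within an exon suggests sequence error, and full-length proteins splitting by genus implicate clustering. Tabulating failures by annotation source, platform and genus often exposes the culprit.

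If there is no hit, map raw reads to a relative's gene before accepting absence. For so few families, assigning orthologues by hand and checking alignments is a perfectly defensible fallback.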